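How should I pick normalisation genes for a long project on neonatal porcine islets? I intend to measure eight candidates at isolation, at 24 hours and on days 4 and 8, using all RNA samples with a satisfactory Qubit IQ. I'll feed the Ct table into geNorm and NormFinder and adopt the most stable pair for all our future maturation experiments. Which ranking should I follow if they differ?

Settle which samples belong in the table before trusting either ranking. Your isolation and 24-hour RNA should be presumed degraded, and in these islets IQ can be satisfactory despite severe damage. Such samples give late or unusable Ct values, on the limited evidence available. Neither program can tell variation caused by damage from variation in expression, so you might reject a good gene and carry a poor choice through the project.

Run every extract on a Bioanalyzer before reverse transcription to get its RNA integrity number (RIN). Keep RNA input constant, then plot each candidate's raw Ct against RIN. Use raw values because normalising can hide a delay that the genes share. Place the cut-off where Ct begins drifting upward, discard samples below it, and make sure the retained time points are comparable in integrity.

Then run both programs and choose a pair that does well in each. If the two early collections fail, rank on days 4 and 8, and adopt the pair for that period only.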